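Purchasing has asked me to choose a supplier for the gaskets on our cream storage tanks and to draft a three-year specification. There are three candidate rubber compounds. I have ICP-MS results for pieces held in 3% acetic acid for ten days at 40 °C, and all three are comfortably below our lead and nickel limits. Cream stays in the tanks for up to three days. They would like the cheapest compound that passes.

Before I compare prices, I need to know which compounds pass for cream, and these results only cover acidic, aqueous foods. Some elastomers release far more lead or nickel into 50% ethanol, the usual dairy simulant. For lead the gap can exceed a hundredfold, so a comfortable margin could still commit us to a failing gasket.

I will request fresh replicate pieces of every compound, immersed separately in 3% acetic acid and 50% ethanol at 2 mL per cm², for ten days at 40 °C. Each liquid needs its own blanks and quantification limits. Acid stays in because it usually extracts more zinc and aluminium, and sometimes more lead.

For each element, I will compare the higher result with its limit. Only compounds that clear every limit go into the price comparison, and the specification will require both liquids.

How closely ethanol mimics dairy products for rubber is unsettled, so I will confirm in cream any failure that decides the contract. Today, purchasing hears that dairy use is untested.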